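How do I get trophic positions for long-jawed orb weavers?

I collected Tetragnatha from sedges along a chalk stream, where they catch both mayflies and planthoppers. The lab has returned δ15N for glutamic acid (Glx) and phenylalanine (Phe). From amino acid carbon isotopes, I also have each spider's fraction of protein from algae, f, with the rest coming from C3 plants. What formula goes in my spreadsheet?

Use TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64, where β = 3.4f − 8.4(1 − f).

This removes the spider's own enrichment and counts that step separately. Spiders apparently increase Glx−Phe by around 1.9‰, against the usual 7.6‰, so the textbook equation scores one eating strict herbivores at 2.25 instead of 3. Keep 7.64 as the divisor, because lower steps behave normally.

Support for 1.89 is limited, particularly in web builders, so check that your spiders land roughly one level above their diet-weighted prey.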